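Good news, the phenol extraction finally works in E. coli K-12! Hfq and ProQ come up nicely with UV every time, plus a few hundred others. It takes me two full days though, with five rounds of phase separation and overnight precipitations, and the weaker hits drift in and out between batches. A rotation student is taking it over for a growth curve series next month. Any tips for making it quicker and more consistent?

I'd cut to three phase separations and drop the overnight precipitations, which should bring it close to one day. Compare old and new versions on one split lysate first, judging by the weaker hits and no-UV background, since Hfq and ProQ will survive almost anything. Also blot a few weaker hits from the UV interphase with and without RNase, and optimize for those whose normal band strengthens with digestion.

1. Precipitate interphases with nine volumes of methanol for 10 to 15 minutes, then spin hard for 10 minutes. Don't overdry pellets, because uneven redissolving loses weak hits.
2. Harvest the same OD units per tube at every time point, since overloading increases carryover. If three rounds look dirty, reduce the input before adding a fourth.
3. Irradiate in cold PBS at a fixed OD, depth and dose, because LB and dense suspensions absorb UV. Keep handling time short and constant.
4. Check lysis on stationary-phase cells, which are tougher.
5. Freeze pellets after crosslinking, then extract one complete time course per batch in random order, alongside an aliquot of a large reference prep.
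6. Collect four biological replicates, with inputs and no-UV controls at each time point, since abundance and background change with growth.

Some drift is just MS sampling near the detection limit, so use DIA or TMT if available and require detection in three of four replicates at one or more time points. Some may be free protein carried along with crosslinked complexes, which separate no-UV controls underestimate. How much this matters in E. coli is uncertain, so call new hits UV-enriched candidates until they pass the RNase blot. Have the student practice twice on the reference material, with photos showing which layer to keep.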